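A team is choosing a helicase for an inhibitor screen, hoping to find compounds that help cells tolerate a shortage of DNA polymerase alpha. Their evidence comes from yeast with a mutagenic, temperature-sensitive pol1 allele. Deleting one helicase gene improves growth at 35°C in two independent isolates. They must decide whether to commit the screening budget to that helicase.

Such isolates come from many generations of growth, during which mutations arise and healthier cells take over.

Question 1. Why might both isolates mislead?

Answer: Each could have acquired a suppressor that restores Pol1, which inhibiting the helicase would not reproduce.

Question 2. What should precede any spending?

Answer: Shift both isolates, the single mutant and wild type to 35°C until the single mutant loses Pol1, then immunoblot with a loading control.

Question 3. What if Pol1 is restored?

Answer: Postpone the screen. Whatever restored it, these strains cannot demonstrate tolerance of a shortage.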